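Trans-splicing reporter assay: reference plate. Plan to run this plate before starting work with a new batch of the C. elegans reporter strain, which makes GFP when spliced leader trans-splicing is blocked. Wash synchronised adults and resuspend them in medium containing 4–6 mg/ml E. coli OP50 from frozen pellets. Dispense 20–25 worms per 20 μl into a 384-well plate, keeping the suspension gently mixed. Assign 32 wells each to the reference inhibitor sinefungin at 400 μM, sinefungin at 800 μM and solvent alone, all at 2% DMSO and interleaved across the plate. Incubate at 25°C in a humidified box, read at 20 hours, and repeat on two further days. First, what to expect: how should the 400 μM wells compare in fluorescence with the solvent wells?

I picture an adult worm being washed, briefly going without food, and then landing in 20 µl of dense bacterial suspension. It soon resumes pumping and swallows dissolved sinefungin with its meal. As trans-splicing falters, newly made reporter transcripts begin to yield GFP. Uptake, translation and fluorophore maturation should take hours, so 20 hours leaves time for the protein to accumulate.

I wonder whether the bacteria could remove the drug first. Each well holds 8 nmol of sinefungin and about 0.1 mg of bacteria, which, taken as wet weight, occupy roughly 0.5% of the volume. They would have to concentrate the drug about two hundredfold to sequester half of it. Metabolism is possible, since freezing does not kill every cell, but it would have to remove most of the dose early to abolish the response. I see no particular reason to expect that, and GFP already made would persist through a later decline in exposure.

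Next I ask whether the worm is still healthy enough to make protein. Roughly a hundred million bacteria should feed 20 to 25 adults for a day. The liquid is only about 2 mm deep, which allows reasonable oxygen exchange, and the humidified box limits drying. A temperature of 25°C and 2% DMSO are mild stresses over this period, and the interleaved solvent wells share them. Drug toxicity could limit GFP production, but that is more likely to flatten the step from 400 to 800 µM than to erase the response.

I expect the 400 µM wells to be clearly brighter in GFP than the solvent wells on all three days. Background from worms and bacteria will compress the fold change, so the plate itself must establish its size, and 800 µM need not give twice the signal.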